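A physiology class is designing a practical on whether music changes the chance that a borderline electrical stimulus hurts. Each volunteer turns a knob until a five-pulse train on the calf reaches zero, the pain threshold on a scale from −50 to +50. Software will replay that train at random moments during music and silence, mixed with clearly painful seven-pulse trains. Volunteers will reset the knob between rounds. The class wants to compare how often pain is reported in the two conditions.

**1. Will the replayed train hurt about half the time?**

It will probably hurt far more often. A stimulus tends to feel milder while people control and expect it, and the intervening painful trains may sensitize them. Even aiming slightly below threshold and dropping to three pulses can leave most trials painful, which reduces the room for detecting differences.

**2. How should the class choose the stimulus?**

Have volunteers set five pulses to −5 or lower, and use no more than three at that current for testing. Most importantly, try out the real, software-controlled sequence and count ratings above zero, aiming for about half across music and silence. If there are too many, try two pulses or −10 and repeat the check, making sure that the strong train remains painful. These extra reductions are untested, and the limited evidence comes from conditioning tasks, so the class must find its own correction.

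**3. If volunteers choose more current each round, has habituation solved the problem?**

No, because each resetting is again under their control. Log current, mean rating and proportion painful per round, and suspect overcorrection if current and ratings both increase. Compare music with silence within each volunteer at identical settings.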